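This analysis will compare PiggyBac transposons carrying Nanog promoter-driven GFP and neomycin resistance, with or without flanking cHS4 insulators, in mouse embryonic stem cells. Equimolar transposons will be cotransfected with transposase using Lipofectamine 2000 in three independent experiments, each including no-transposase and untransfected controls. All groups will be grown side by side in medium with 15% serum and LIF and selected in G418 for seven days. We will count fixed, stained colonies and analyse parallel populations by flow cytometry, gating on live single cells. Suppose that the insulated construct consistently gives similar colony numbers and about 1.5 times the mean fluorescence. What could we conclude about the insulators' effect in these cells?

The Nanog promoter responds to serum, LIF and cell density, so fluorescence partly reports cell state. To produce a consistent 1.5-fold difference, however, culture conditions would have to differ systematically between constructs. Both groups share the same medium and schedule, and similar colony numbers imply similar crowding. Nanog heterogeneity should broaden both distributions without favouring either.

The handling steps also do more than their intended jobs. Lipofectamine stresses cells and delivers plasmid that can express without integrating, but a week of division largely dilutes that plasmid, and the no-transposase controls reveal persistent or randomly integrated DNA. G418 removes silent integrants and leaves autofluorescent dying cells, but live-cell gating excludes most of the latter, and losing weak expressers would more probably narrow the difference than create it. Fixation cannot affect the GFP measurement because separate populations are fixed.

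Copy number could also raise fluorescence, although the insulated cells would need roughly 50% more insertions to explain the result. With equimolar input, a longer transposon and similar colony yields, that is unlikely. Copy-number qPCR would be needed only for a strict claim about expression per insertion.

The supported conclusion is that cHS4 flanks modestly increase Nanog-driven reporter expression, by about 50% in G418-selected cells under these conditions, without detectably changing the yield of resistant colonies. This is consistent with partial protection from repressive position effects, although the experiment does not establish that mechanism or long-term resistance to silencing.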